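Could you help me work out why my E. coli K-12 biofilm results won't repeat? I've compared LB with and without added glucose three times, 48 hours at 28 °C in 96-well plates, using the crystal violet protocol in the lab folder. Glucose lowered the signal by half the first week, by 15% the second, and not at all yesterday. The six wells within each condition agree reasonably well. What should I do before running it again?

Compare the three runs' raw readings first. Agreement within plates points to something changing between weeks, and a falling LB control would implicate the inoculum or medium, while rising glucose wells would implicate the glucose.

- My first suspect is an ageing streak plate or variable overnight. Restreak from frozen stock, fix the overnight duration and start at OD600 0.05.
- Glucose stock may be contaminated or misdiluted. Filter-sterilise a fresh one, use 0.2% final and keep to one LB batch.
- Washing and evaporation can vary. Standardise rinses, intersperse conditions and fill edge wells with water.

Then cross old and fresh cultures with old and fresh glucose on one plate, recording final OD600 and pH. If it still wanders, sample at 24, 48 and 72 hours, since glucose may shift the timing.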